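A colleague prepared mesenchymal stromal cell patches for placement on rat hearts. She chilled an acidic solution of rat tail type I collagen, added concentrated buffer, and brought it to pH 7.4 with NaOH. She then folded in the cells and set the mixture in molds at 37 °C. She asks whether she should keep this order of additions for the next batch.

Yes, she should. Adding base first causes trouble when coating hearts with the self-assembling peptide PuraMatrix, which clumps on neutralization and then kills more cells. Her patches are made of collagen, which stays workable for a while after neutralization on ice and forms its fibrils on warming. Raising the pH is how she gets both a proper gel and a safe environment for the cells. She should continue to neutralize cold, mix thoroughly, add the cells promptly and move the molds to the incubator.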